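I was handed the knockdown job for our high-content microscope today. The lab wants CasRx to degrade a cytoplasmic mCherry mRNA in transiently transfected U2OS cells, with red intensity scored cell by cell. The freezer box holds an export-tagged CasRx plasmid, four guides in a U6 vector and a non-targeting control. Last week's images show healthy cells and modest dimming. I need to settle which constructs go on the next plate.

Exporting my protein won't get enough guide out, because U6 transcripts stay largely nuclear. I need capped, exported U1 guides. I'll join the human U1 promoter (about 400 bp), a +1 adenosine, the direct repeat, my 23-nucleotide spacer, the native downstream region (about ten nucleotides) and the 3′ box. I'll omit the whole snRNA body, including stem-loop 4 and the Sm site, which would send guides back inside. CasRx tends to work better untagged, so I'll use that version throughout and compare identical spacers under both promoters, each against its own non-targeting control.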